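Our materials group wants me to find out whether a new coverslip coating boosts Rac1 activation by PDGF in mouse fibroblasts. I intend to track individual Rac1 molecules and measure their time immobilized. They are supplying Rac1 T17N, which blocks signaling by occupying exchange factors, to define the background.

Ordinarily I would subtract the inactive mutant, but that could erase real activation. Its KRAS counterpart, S17N, is immobilized more than wild-type or oncogenic KRAS in SW48 cells after EGF. That isn't a uniform finding across labs, and Rac1 needs checking directly.

I'll compare equally expressed T17N, wild-type and active Q61L in starved cells, before and after PDGF. Should T17N spend clearly more time immobilized than unstimulated wild-type, I'll judge the coating against starved, unstimulated wild-type and back the result with a Rac1-GTP pull-down.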